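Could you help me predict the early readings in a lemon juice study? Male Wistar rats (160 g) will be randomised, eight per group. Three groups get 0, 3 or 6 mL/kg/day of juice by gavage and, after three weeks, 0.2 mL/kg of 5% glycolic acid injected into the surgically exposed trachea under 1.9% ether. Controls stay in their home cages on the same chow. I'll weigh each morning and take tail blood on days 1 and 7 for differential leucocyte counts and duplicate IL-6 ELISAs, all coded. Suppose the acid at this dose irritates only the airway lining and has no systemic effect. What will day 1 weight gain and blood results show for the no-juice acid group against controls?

Even if the acid acts only locally, these rats also undergo ether anaesthesia, a neck incision and tracheal puncture, while the controls undergo nothing. Could that still show a day later? The injected volume, roughly 50 to 60 µL by then, is small, but the operation matters. Ether irritates the airways and provokes a stress response, a sore neck reduces eating and drinking overnight, and wounded tissue releases IL-6 and mobilises neutrophils. Normal gain is only roughly 4 to 6 g a day, so one poor night's feeding can erase it.

Randomisation and coding cannot separate these effects from the acid's. For that you need a group given the same gavage handling, anaesthesia and surgery, with saline injected instead.

On day 1, expect the no-juice acid group to gain less than controls or lose a few grams, with a higher neutrophil percentage and a lower lymphocyte percentage. IL-6 may be modestly raised, although it peaks within hours and could be near baseline again. The groups will differ because of the procedure, even with no systemic effect of the acid.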